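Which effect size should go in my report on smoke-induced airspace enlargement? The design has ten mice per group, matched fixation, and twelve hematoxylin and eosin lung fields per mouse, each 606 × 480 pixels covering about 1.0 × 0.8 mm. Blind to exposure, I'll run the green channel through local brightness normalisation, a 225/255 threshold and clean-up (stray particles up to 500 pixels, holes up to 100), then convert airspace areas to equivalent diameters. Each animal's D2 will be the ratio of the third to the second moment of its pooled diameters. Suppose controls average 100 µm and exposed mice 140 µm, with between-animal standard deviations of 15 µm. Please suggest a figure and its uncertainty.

I first ask what preparation does besides preserving the lung. Inflation sets airspace size, while fixative, alcohols, clearing agent and wax shrink it. With matched handling, these mainly rescale both groups, and a 40% differential is implausible. Both stains absorb green light and the mountant is clear, so walls should contrast well.

Could clean-up distort things? At about 1.65 µm per pixel, I am filling holes up to 19 µm across and removing isolated particles up to 42 µm. D2 is an area-weighted mean diameter, so tiny holes barely count, and erasing free macrophages in smoke-exposed lungs simply restores the airspace around them. Thresholding through thin walls matters more, because merged spaces weigh heavily. However, 225/255 retains even faint tissue, and faking this result would require roughly doubling airspace areas in the exposed group alone. I find that unlikely.

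With mice as the units, the standard error is 15 × √(2/10), or 6.7 µm, and t for 18 degrees of freedom is 2.10.

I would report that smoke increased D2 by 40 µm (95% confidence interval 26 to 54 µm), from 100 to 140 µm. That is a 40% increase, with an interval of roughly 24% to 58%.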